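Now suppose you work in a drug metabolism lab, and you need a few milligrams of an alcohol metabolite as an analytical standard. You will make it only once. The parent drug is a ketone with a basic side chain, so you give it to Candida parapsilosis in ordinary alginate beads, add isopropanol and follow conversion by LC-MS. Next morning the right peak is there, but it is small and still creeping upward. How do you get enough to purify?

Change the metal that sets the gel. Habit says calcium, but with this yeast, fresh zinc beads can drive reluctant ketones appreciably further, even those carrying amines. Drip your slurry into chilled 2% zinc chloride, cure for twelve hours, wash three times with Tris and repeat the reaction. Does that sound toxic? With isopropanol recycling the cofactor, survival may hardly matter. You pay for zinc on repeated reuse, and you need just one run. The evidence is narrow, so run matched calcium beads alongside, comparing conversion over a day and checking enantiomeric excess.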